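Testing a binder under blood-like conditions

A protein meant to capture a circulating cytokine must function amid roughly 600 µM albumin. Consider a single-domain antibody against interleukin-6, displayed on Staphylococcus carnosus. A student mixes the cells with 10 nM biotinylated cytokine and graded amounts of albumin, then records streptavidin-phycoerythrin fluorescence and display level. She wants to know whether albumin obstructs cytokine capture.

The answer depends on how an unobstructed binder behaves in the same mixtures. Near-physiological albumin can increase the fluorescence of target-binding cells while leaving non-binders dark. Negative controls therefore neither detect nor remove the increase. Its cause is unknown and its generality uncertain, so it must be measured in each system.

The student should carry a reference through the entire series: an interleukin-6 binder from another scaffold, with no albumin affinity in either binder or tag. Parental scaffold and irrelevant-target controls remain useful for detecting nonspecific staining.

For each sample, S is background-subtracted fluorescence divided by display level. She then calculates:

R = S(with albumin)/S(without albumin)

Q = R(candidate)/R(reference)

Q near one indicates that the antibody tolerates albumin as well as the reference does. An unchanged antibody signal beside a rising reference gives Q below one and may indicate partial competition. This unvalidated ratio assumes equal proportional enhancement, which calls for matched target occupancy and a second reference as a check. A shared rise shows retained binding and does not establish stronger affinity.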